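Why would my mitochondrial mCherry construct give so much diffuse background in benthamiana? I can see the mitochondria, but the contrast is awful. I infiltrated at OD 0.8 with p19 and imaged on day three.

My best bet is overexpression saturating mitochondrial import and leaving mCherry in the cytosol. OD 0.8 with p19 for three days is a strong combination.

1. Reduce expression first. Infiltrate patches on one leaf at OD 0.05, 0.1 and 0.3, with and without p19, and image at about 48 hours. Choose moderately dim cells, and switch from 35S to UBQ10 if necessary.
2. Rule out chlorophyll and stray light. Excite at 561 nm, collect at about 580 to 630 nm, and set the pinhole to 1 Airy unit. Avoid saturation and damaged tissue near the syringe mark. Use single cortical sections or short stacks, since deep projections can bury contrast.
3. Suspect poor targeting if even dim cells have background. The presequence must be complete and at the very N terminus. Translation starting at mCherry's own ATG can also produce untargeted protein, so remove that codon if you reclone.

For a quick diagnosis, look at the nucleus in your current leaves. Red nucleoplasm and cytoplasmic strands indicate unimported mCherry, and if this occurs only in bright cells, expression is the problem. Background that also appears in a p19-only patch at the same settings is autofluorescence.

If titration fails, try an established marker such as mt-rk from the Nelson organelle set, which uses the yeast COX4 presequence.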